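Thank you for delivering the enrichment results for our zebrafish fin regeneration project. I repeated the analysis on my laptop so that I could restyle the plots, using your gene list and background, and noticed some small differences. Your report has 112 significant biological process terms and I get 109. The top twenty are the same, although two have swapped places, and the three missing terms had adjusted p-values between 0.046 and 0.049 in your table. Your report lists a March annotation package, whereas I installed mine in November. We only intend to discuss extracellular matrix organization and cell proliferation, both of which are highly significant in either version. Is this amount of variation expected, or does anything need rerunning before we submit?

This amount of variation is expected, and nothing needs rerunning. GO terms and gene annotations are revised between releases, which slightly changes both the gene counts and the number of terms entering the multiple testing correction. That is enough to nudge adjusted p-values of 0.046 to 0.049 over the threshold or swap two neighbours in the ranking. Your two processes are highly significant in both versions, so your conclusions stand.

Before you submit:

- Use one run for all figures, tables and quoted numbers. Your November run is convenient since you are making the plots, or you can plot directly from the March table if the text already uses it.
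- State the software and annotation package versions, background, correction method and cutoff in the methods.
- Include the full results table as a supplement, and save the output of sessionInfo() with your script if you are using R.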